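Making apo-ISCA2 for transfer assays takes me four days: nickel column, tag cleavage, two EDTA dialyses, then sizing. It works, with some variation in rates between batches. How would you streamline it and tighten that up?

I'd combine cleavage and metal stripping in one overnight step and let the sizing column remove the EDTA. That should get you to two days.

On day one, run the nickel column and desalt into 50 mM Tris at pH 8 with 150 mM NaCl. Add 5 to 10 mM EDTA, then 5 mM DTT, in that order so leached nickel doesn't turn brown. Add protease and leave it at 4 °C. TEV at about 1:50 by mass works under these conditions, as does 3C. With thrombin or factor Xa, cleave first and strip afterward.

On day two, size in degassed, EDTA-free assay buffer and pool the same narrow window each time, so you aren't mixing oligomeric states. If protease or uncut protein coelutes, follow with a quick reverse nickel pass. Flash freeze single-use aliquots with 10% glycerol.

The likeliest source of your rate variation is cysteine oxidation, which long dialyses encourage. Just before each assay, reduce an aliquot with 5 mM DTT for 30 minutes, desalt anaerobically, and measure both concentration and free thiols by Ellman's assay. Keep any DTT in the assay constant, since it can itself affect cluster transfer.

Next I'd suspect leftover iron or cluster. Look for absorbance at 320 to 450 nm and aim for less than about 0.05 iron per chain by ferene. If color persists, treat anaerobically with EDTA and 2 mM dithionite for an hour before sizing, or restore one dialysis if that upsets the protein.

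The cluster donor can also vary, so dose it by cluster content and compare two existing ISCA2 batches against one donor aliquot on the same day. If they agree, look to the donor or assay setup. If they agree only after fresh reduction, it was oxidation.

If they still differ, a colorless metal such as zinc might be bridging the cluster cysteines. Check by ICP-MS, or leave an aliquot of each overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS at pH 7.0, then reduce, desalt and compare rates. ISCA2 can dimerize without metal, so a dimer alone doesn't mean stripping failed.

Split your first prep between the old and new routes to confirm the rates match, and keep some as a reference for later batches.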